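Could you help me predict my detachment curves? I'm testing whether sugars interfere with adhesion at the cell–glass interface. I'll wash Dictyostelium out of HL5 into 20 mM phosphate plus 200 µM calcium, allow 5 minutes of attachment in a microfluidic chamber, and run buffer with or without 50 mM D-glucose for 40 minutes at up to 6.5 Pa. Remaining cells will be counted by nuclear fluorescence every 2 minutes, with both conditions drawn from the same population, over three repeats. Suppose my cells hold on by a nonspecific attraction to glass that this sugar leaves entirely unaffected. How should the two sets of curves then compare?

If the attraction itself is untouched, we can only separate the curves by changing the cell or the force on it, so let's see what else glucose does.

First, it is food. We have just removed the cells from HL5, and glucose could alter their energy supply or their starvation response. However, they carry reserves and crawl vigorously for hours in plain buffer. Glucose does not replace the missing amino acids, and the major developmental changes in adhesion take hours. A substantial metabolic effect within 45 minutes is unlikely, provided we keep the time since washing the same.

Second, it is an osmolyte, taking us from roughly 45 to 95 mOsm. That is a doubling, but both solutions are more dilute than HL5 and well below the levels that cause strong shrinkage and rounding. We might get a small volume adjustment, with little change in grip.

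Third, it thickens the buffer. At 0.9% glucose, viscosity rises by roughly 2 to 3%. Shear rises by that much at fixed flow rate, and is unchanged at fixed driving pressure, so we would hardly see it. The wash, glass, calcium, nuclear label and illumination are shared, and glucose gives us no obvious reason for them to act differently.

We should therefore expect the two sets of curves to overlap within the scatter of your repeats. Both should fall with time, faster at higher shear, with similar half-times and similar fractions remaining at 40 minutes. A large, reproducible gap would be a reason to revisit your assumption about the attraction.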